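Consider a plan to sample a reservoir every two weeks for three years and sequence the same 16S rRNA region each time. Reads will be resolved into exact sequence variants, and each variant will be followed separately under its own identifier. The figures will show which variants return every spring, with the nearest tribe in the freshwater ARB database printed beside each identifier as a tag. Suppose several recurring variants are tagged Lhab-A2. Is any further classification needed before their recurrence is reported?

No further classification is needed. Assign the tags from the nearest references as usual, and analyse the variants.

The tag would need attention if it were used to name a genus. In one version of the freshwater ARB database, Lhab-A2 holds both LimD, which lies within *Limnohabitans*, and GKS16, which is related to *Polaromonas*. Even a perfect match therefore leaves that label unable to establish the genus. A study that needed the genus could realign its sequences with the references and neighbouring genera, then check which lineage each joined in a bootstrapped tree.

In this time series, however, the unit of analysis is the exact sequence. Variants are never pooled by tribe, and no result makes a claim about a genus. A variant that returns each April has the same record whichever lineage it belongs to.

Calculate each variant's share of the reads on each date, compare its timing across years, and publish its sequence with its identifier. Keep Lhab-A2 as the tag, under Comamonadaceae, and report the recurrence as planned.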